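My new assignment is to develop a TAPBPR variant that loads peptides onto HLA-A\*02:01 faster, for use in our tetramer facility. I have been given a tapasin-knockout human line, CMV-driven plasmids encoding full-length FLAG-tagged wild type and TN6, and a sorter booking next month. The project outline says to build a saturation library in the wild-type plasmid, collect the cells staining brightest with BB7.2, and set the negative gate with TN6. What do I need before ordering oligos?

Both plasmids retain TAPBPR's own transmembrane domain and tail. The protein will stay mostly in the ER and Golgi, among nascent MHC-I molecules. In that format TN6 rescues HLA-A\*02:01 broadly as well as wild type, despite losing binding to folded MHC-I, probably because it still chaperones immature molecules. My negative control would be bright, and poor editors could pass the sort. I need to change the anchor first.

1. I will fuse the luminal domain to the HLA-G transmembrane domain so that it reaches the surface. Rescue then becomes TN6-sensitive and a useful proxy for editing.
2. I will keep the native constructs for measuring chaperoning, with empty vector as the baseline and perhaps a core-disrupting mutant as the inactive control.
3. Before making the library, I will run wild type and TN6 in both formats and calculate (mutant − vector)/(wild type − vector) from fluorescence. TN6 should be high in the native format and near zero in the chimera. If chimeric TN6 rescues, I cannot call the signal editing.
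4. I will stain for total and surface TAPBPR. An active protein can fail to rescue, possibly because high intracellular levels sequester MHC-I.
5. I will mutagenize the chimera's interface, including residues near the MHC-I α2 helix, and sort for high BB7.2 staining. With a parallel native library, I can favor tolerant positions and substitutions that enrich more in the chimera.
6. I will purify ectodomains of the hits and their combinations, then follow fluorescent peptide loading by polarization. The placeholder peptide should be moderately stable, with little spontaneous exchange. I will fit a single exponential at each TAPBPR concentration and compare slopes of apparent rate against concentration.

The TN6 contrast rests on overexpression in one cell line, so my pilot matters. Other allotypes will need fresh controls, since even the wild-type chimera does not rescue HLA-A\*01:01.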